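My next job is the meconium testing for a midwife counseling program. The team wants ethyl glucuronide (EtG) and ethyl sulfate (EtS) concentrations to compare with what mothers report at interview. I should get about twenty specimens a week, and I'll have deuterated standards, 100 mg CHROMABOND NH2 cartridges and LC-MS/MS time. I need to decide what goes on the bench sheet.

The elution deserves most of my attention. Ammonia in methanol would look excellent on standards and then leave me with large interferences in the specimens, so I'll collect the markers one at a time.

Nobody wants fatty acid ethyl esters, but skipping their steps would be a change needing its own check. I'll keep the hexane extraction, conditioning and loading, plus the dichloromethane elution. After reconditioning with methanol and 1% aqueous formic acid, I can load the acetonitrile/methanol supernatant, wash with methanol and dry.

My first vial gets EtS, in 1 mL of 5:95 ammonium hydroxide (25% stock)/acetonitrile. Bench experience says EtG and the impurities won't follow it. I'll clear the impurities with 1 mL of 1% formic acid in methanol and 1 mL methanol, then dry for 3 minutes. My second vial gets EtG, in 1 mL of 3% formic acid in methanol.

Pooling them wet would make ammonium formate, which might cost signal, so I'll combine only the dried residues. Even then, matrix effects can top 20%. The sheet will specify two collection vials and meconium-based calibrators.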